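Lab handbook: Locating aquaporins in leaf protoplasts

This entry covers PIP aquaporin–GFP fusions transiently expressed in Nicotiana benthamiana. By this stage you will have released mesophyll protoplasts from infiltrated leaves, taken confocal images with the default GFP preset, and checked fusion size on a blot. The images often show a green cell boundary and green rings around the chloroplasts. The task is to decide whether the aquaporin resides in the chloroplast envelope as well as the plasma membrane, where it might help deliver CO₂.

Assign an envelope location only after lifetime or spectral measurements identify the ring as GFP. With 488 nm excitation and detection near 500–535 nm, chloroplast autofluorescence can outline the organelle. Neither that shape nor chlorophyll's red emission peak excludes background. Sharper images, marker overlap and an intact fusion on a blot also leave the emitter unidentified.

1. Image protoplasts without GFP at identical power, gain and display settings. Rings in these cells show what the leaf contributes by itself.
2. Record fluorescence lifetimes in the green channel. This is the most important step because it separates emitters of the same color. Compare the ring with the labeled plasma membrane, away from chloroplasts, and with the chloroplast interior. Expect about 2–3 ns for GFP and usually less for background, but rely on your own cells' values. If lifetime imaging is unavailable, use spectral unmixing with GFP and unlabeled chloroplast references.
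3. Scan excitation and emission, then reimage where GFP most exceeds background. Start with 482 nm excitation and 525–542 nm detection, and adjust, since instruments differ.
4. Confirm that the plasma membrane remains bright, because a generally dimmer image could hide real signal. Score the ring as autofluorescence if it disappears while that reference persists, or if it lacks GFP's lifetime.
5. If the ring passes, use markers or immunogold labeling to separate the envelope from neighboring membranes and cytosol. Give envelope proteomics little weight, since plasma and vacuolar membranes can contaminate the fractions.

Until these checks are complete, record "plasma membrane, with possible chloroplast autofluorescence." Do not infer CO₂ transport. Even a correctly localized aquaporin may leave mesophyll conductance without detectable change.

The evidence for this artifact is narrow and qualitative, so measure its brightness on our microscope. Some proteins do occupy the envelope, and a negative image cannot exclude small amounts.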